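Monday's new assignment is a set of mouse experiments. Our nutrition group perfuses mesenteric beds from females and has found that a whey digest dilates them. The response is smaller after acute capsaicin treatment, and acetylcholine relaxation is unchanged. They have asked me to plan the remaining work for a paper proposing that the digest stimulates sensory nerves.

I can't clear the endothelium on that acetylcholine result. In male rat mesentery, the CGRP that capsaicin frees from nerves can all but stop stimulated nitric oxide (NO) synthesis in an hour, while prostanoids preserve overall relaxation. That evidence is from a single laboratory, and I don't know whether female mice behave alike. I have to measure it.

I'll start from the rat conditions in separate beds, since high potassium stimulates nerves. After 15 minutes of 10 µM indomethacin, which stays in, I'll contract with sodium-substituted 70 mM KCl and deliver 100 nM acetylcholine for one minute. That strips away prostanoids and hyperpolarization. I need readings before capsaicin and at the digest's usual dosing time, plus matching vehicle runs. A decline with unchanged relaxation to the NO donor SNAP would implicate the endothelium.

Then I'll ask whether capsaicin still weakens the digest at matched phenylephrine tone with indomethacin and nitro-L-arginine (100 µM, 45 minutes or more) present. If so, nerves gain support. Meanwhile, our draft will say "capsaicin-sensitive" and name both explanations.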